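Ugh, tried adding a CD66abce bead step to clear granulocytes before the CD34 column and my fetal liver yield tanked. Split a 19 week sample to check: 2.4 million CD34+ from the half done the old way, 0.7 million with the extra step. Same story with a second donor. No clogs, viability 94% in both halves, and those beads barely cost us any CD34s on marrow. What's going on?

Most likely the beads are pulling out your CD34+ cells directly. They recognize CD66c among other CEACAMs, and CD66c is broadly expressed on fetal liver CD34+ cells at this age. Few marrow CD34+ cells carry it, which would explain why the same beads work there but cost you 70% here.

Elute the CD66-retained fraction and count live CD34+ cells, looking for the missing 1.7 million. Also stain untouched cells for CD34, CD38, CD45RA, CD90 and CD66c or pan-CD66, since bound beads may block staining. CD34+ CD66+ singlets support direct capture, and the positive share of the CD34+ CD38-low CD45RA− CD90+ gate shows how much of your stem-enriched fraction is at risk. If the CD34+ cells are CD66 negative, suspect trapping and reduce the column load.

I'd drop the step and use a second CD34 column for purity, with a density gradient first if granulocytes are troublesome. Don't substitute CD33 beads, since these cells broadly express that too. Save any retained fractions for recovery, and don't treat the depleted preps as representative, because you may have selectively lost stem cells.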